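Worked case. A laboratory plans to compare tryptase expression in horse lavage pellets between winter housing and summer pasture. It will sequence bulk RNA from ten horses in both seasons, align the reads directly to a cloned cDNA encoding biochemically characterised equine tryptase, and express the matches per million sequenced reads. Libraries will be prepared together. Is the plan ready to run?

Measuring one familiar gene in a less thoroughly annotated species raises the question of how its reads will be recognised. When they are retrieved by name, a naming error can credit them all to something else. In the EquCab3.0 annotation, tryptase appears to carry the symbol RET. Anyone looking up TPSAB1 there may find nothing, and would need to inspect the proteins encoded by unexpected mast cell markers to recover it.

For that to happen, however, an annotation must stand between the reads and the result. This laboratory matches reads to a sequence whose product is already known, and consults no gene symbol at any stage.

The plan can run as written. Count the matching reads, normalise for library size, and compare each horse's winter value with its summer value.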